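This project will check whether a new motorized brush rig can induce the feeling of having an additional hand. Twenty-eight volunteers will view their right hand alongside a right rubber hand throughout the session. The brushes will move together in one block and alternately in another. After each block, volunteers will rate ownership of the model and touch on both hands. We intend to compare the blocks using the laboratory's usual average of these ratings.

The usual average will be the primary outcome. Combining these items becomes a problem when the control is a wrong-sided rubber hand brushed synchronously, because touch can remain duplicated while ownership declines. Our model is a right hand in both blocks, and only timing changes. Asynchronous brushing is expected to weaken both ownership and duplicated touch, so both items contribute to the contrast.

Block order will be counterbalanced. For each volunteer, we will average the two ratings within each block and subtract the asynchronous score from the synchronous score. We will divide the mean difference by its standard error to obtain a paired t statistic, with 27 degrees of freedom if everyone finishes. The test will be two-sided at the 5% level.

We will report the mean difference, its 95% confidence interval and the standardized effect, dz = t/√n. Item means will be shown descriptively. We will judge the rig successful if scores are reliably higher with synchronous brushing and fall on the agreement side of the scale in that block.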